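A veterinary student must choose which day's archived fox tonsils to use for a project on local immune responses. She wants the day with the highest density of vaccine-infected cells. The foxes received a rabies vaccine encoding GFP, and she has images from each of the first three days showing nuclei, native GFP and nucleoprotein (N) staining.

In these tonsils, GFP matches N on day 1, whereas later some cells rich in N have no visible GFP.

**Which cells should she count?** She should count all nucleated cells with cytoplasmic N above control background, note GFP separately, and rank days by count per surveyed volume.

**How could requiring GFP change her choice?** It selectively lowers days 2 and 3, so the peak could appear too early.

**Can she apply a standard correction instead?** No. The evidence is limited and qualitative, so she must measure each day's GFP-negative share herself.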